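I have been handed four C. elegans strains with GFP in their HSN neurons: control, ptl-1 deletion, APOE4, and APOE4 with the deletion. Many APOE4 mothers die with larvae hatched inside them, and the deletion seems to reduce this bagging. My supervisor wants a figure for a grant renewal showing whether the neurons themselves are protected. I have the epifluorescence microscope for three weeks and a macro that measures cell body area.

The macro tempts me, but deleting ptl-1 alone makes somas look larger and dimmer without increasing bagging. Egg laying needs the proximal axon, between soma and vulval muscles, so I should score its path.

I'll put every imaging group on FUdR from mid-to-late L4, since larvae may distort neurons and discarding bagged mothers loses the worst cases. On adult day 3, I'll image 80–100 per genotype under coded names.

Controls will teach me both normal routes: anterior then ventral, or directly ventral. Extra right-angle turns, atypical 45° stretches and anterior hooks count as abnormal, even in unbroken axons. I'll compare abnormal over scored axons by chi-squared test, with traced length as support. These shapes resemble guidance errors, so I'll check that the excess is absent at L4 and day 1.

Blebbing, beading and missing processes or cells appear inconsistently and get their own tally. Both mutations dim GFP, so apparent cell loss needs differential interference contrast confirmation.

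This scoring rests on one laboratory's work. I'll trust each readout only if it ranks genotypes as bagging does in unsterilized siblings.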